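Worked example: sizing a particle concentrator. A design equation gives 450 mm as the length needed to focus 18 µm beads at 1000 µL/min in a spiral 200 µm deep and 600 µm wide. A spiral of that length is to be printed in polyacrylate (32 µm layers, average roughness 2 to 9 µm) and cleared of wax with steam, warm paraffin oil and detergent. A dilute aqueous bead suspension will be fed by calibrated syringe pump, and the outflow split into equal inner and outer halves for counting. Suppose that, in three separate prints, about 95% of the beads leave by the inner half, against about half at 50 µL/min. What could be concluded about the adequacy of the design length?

For this result to mislead you, something other than inertial focusing would have to send beads inward, and do so in all three prints. A lopsided outlet or a shared wax residue could bias the split, but a simple geometric bias should also appear at 50 µL/min, where you get about half. Nor could a modest volume error turn an evenly spread suspension into a 95:5 split. Selective trapping would have to remove about 95% of the outer stream's beads, and only at the high flow, although beads settle and stick more readily at the low one. That is very unlikely.

Roughness is the other candidate, since every print shares it and it might disturb the flow or delay focusing. The mean velocity is about 0.14 m/s and the hydraulic diameter is 300 µm, giving a Reynolds number near 40, far below turbulence. Features of 2 to 9 µm are only about 1 to 5% of the depth, so their disturbances stay mostly near the walls, while focused beads ride some tens of micrometres away. Roughness could broaden the band slightly, but any such penalty is already included in your 95%. Had it been large enough to make the channel too short, the split would have shown it.

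You could therefore conclude that 450 mm is adequate to deliver about 95% of these 18 µm beads to the inner half at 1000 µL/min, in channels printed and cleaned this way. That is about a 1.9-fold concentration, against a maximum of two for an equal split, and the flow dependence supports inertial focusing as the cause. The result shows that the equation gave a sufficient length for this job. Finding out whether a shorter spiral would also work would require printing other lengths.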